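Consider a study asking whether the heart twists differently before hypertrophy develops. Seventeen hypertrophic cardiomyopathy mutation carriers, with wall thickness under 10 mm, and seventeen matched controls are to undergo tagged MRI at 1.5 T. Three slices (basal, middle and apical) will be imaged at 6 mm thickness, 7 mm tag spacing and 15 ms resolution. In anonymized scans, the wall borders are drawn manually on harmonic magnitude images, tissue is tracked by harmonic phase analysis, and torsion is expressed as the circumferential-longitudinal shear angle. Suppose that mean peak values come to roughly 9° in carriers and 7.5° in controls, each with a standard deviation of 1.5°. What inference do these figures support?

The first thing to check is whether these hearts suit the method. Harmonic phase tracking was developed for left ventricular myocardium, and it relies on tags that persist, enough tissue to define their phase, and movement of less than half a tag spacing between frames. At 1.5 T, tags last well through systole, when torsion peaks, and movement in 15 ms should be well below the 3.5 mm limit.

Wall thickness deserves more thought, because a wall under 10 mm holds little more than one tag period, and harmonic magnitude images have blurred borders. That would undermine radial strain or fine transmural comparisons. Your measurement, however, uses rotation averaged around a whole ring, which crosses many tags, and these are the ordinary wall thicknesses on which the method is routinely used. Rotation does vary across the wall, but a 20% artifact would require a large, consistent difference in contour placement between groups. That is unlikely with anonymized scans and similar anatomy.

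Geometry could also matter, since raw twist depends on slice separation and heart size. The shear angle accounts for these by multiplying the rotation difference by radius and dividing by separation. Residual errors from slice placement or through-plane motion should be similar in matched groups and mainly add scatter.

Your figures therefore support greater peak torsion in carriers without hypertrophy. The difference is 1.5°, or about 20% and one standard deviation. Its standard error is about 0.51°, giving an unpaired t of about 2.9, p near 0.007 and a 95% confidence interval of roughly 0.5° to 2.5°. You can reasonably infer that altered mechanics are present while wall thickness is still normal. The distributions overlap too much to classify individuals reliably, and showing that torsion predicts later hypertrophy would require follow-up.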